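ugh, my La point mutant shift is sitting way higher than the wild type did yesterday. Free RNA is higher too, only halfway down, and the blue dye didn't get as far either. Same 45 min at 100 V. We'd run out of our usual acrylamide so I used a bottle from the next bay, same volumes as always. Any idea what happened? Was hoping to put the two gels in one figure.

My bet is that the borrowed bottle gave you a tighter gel. Your mutation can't slow the free RNA or the dye, so the higher shift doesn't tell you anything about the mutant yet.

The possibilities, likeliest first, are:

1. The stock was more concentrated. Using 40% in a recipe written for 30% turns a 6% gel into an 8% one. If so, use three quarters of the volume and make up the difference with water.
2. It has more crosslinker. At these percentages, 19:1 acrylamide to bis gives smaller pores than 29:1 or 37.5:1. The usual stock for urea gels is 40% 19:1, so you may have both differences at once. Find a bottle with your usual ratio, or stick with the new one for the whole comparison.
3. The run itself differed. If the bottles match, suspect the buffer dilution or a power supply that hit a current limit and dropped below 100 V. Make fresh buffer and check the actual voltage during the run.

Reading the percentage and ratio off that label will probably settle it in a minute.

I wouldn't pair these two gels in a figure, because readers will see a mobility difference and credit it to the mutation. Running the tighter gel longer won't make them match either, since pore size affects the complex more than the free RNA. Rerun wild type and mutant on one gel, with the same RNA batch, the same concentration series and a no-protein lane for each. If they won't fit, cast two gels from one mix, run them in the same tank and include a saturating wild type lane on both. That will also reveal any real mobility difference.

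Keep today's scan, though. If bound and free RNA are well separated, you can still estimate the mutant's apparent Kd and use it to center the concentrations for the figure gel.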